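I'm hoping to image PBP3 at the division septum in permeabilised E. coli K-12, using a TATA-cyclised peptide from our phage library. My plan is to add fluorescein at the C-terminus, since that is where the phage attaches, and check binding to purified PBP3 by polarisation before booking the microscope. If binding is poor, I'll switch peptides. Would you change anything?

I would make two probes, one labelled at each terminus. A good peptide can seem a hundredfold weaker, or worse, with fluorescein at its phage attachment end than at its N-terminus. The evidence goes no further than one bicyclic PBP3 ligand, so yours could favour either end, but a single probe could lead you to discard it needlessly.

1. Check the identity and purity of both conjugates.
2. Titrate purified PBP3 against them in the same polarisation run and compare the fitted affinities.
3. Before switching peptides, measure the unlabelled form by surface plasmon resonance. If it binds far more tightly than either probe, keep it and change the dye or spacer. If it is also weak, switching is justified.

A poor fluorescein conjugate doesn't rule out other attachments, such as a membrane-permeating peptide, if you later want those. For now, take the better probe to the microscope once it shows tight binding, and include cells with excess unlabelled peptide to check that the septal signal can be competed away.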